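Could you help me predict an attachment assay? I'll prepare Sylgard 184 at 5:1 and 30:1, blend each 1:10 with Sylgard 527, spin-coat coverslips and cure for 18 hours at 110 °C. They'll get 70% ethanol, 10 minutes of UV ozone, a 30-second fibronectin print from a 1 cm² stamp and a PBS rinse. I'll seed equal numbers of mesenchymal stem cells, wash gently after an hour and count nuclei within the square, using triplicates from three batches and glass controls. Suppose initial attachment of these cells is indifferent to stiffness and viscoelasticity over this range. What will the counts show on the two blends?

Let's ask what a nucleus in the square represents. It is a cell that landed there and gripped well enough within an hour to survive a gentle wash. With mechanics ruled out by assumption, any difference has to come from the adhesive surface or the handling.

Could one blend take up more fibronectin? Transfer depends on contact and surface chemistry, so that is possible. But both blends are about 91% Sylgard 527, and the 184 curing agent makes up only about 1.5% of one and 0.3% of the other. That can alter the network's mechanics while leaving the surface chemistry very similar. Both get the same long cure and UV ozone treatment, and both are soft enough to conform to the stamp. A fully transferred protein layer is roughly a few hundred nanograms per cm², while attachment usually levels off well below that. We would need one blend to receive several times less, or to have large bare patches, before a gentle wash separated them. A modest difference is much likelier, and it should barely affect the counts.

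Now suppose no fibronectin transferred at all. We haven't blocked the surface, so cells could still attach through adsorbed serum proteins, if serum is present, or through nonspecific adhesion. We would then see similar densities inside and outside the square. This means that equal counts would not prove equal printing, but background adhesion would tend to bring the two blends closer together. Looking just outside the square, or staining a spare print, would tell us how much the fibronectin contributes.

We should expect about the same number of nuclei on the 5:1 and 30:1 blends, within batch scatter, and probably counts in the neighborhood of similarly coated glass. Differences in fibronectin uptake are unlikely to be large enough to create an apparent effect of mechanics here.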